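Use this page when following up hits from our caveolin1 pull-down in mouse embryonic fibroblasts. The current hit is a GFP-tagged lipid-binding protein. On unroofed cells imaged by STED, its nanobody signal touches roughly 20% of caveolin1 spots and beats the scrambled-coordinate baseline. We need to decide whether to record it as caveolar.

1. Add mouse anti-clathrin heavy chain with Alexa488 to the same staining. Clathrin coats often neighbor caveolae, creating overlap that scrambling and uniform membrane controls cannot exclude.
2. Record every caveola's signal and distance from clathrin. A pooled 20% fits either a clathrin protein or a subset-specific partner.
3. Recount using caveolae more than 100–150 nm from clathrin edges, where spillover should be small. Test several distances, since none is validated.
4. Log the hit as unproven if enrichment disappears, because the neighboring coats could explain it.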